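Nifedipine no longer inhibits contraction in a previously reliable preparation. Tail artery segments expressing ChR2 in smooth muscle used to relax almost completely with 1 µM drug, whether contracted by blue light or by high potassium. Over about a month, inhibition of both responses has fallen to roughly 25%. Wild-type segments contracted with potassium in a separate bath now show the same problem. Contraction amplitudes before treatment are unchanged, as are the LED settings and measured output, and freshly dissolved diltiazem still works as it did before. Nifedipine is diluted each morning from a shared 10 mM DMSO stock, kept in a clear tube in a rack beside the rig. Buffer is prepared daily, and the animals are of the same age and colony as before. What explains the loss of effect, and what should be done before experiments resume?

The nifedipine stock has almost certainly photodegraded. Daylight and room lighting convert it to products with little channel-blocking activity, and a clear tube offers no protection. The shared stock explains the failure in both baths, while normal contractions and diltiazem responses show that the tissue and its L-type channels are fine.

Before resuming:

- Make a new 10 mM stock (3.46 mg/mL in dry DMSO) under dim light, using powder stored in the dark.
- Freeze single-use aliquots at −20 °C in amber or foil-wrapped tubes. Prepare dilutions daily, and shield reservoirs and baths.
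- Compare old stock, new stock and vehicle on potassium-contracted segments from one animal, allowing 20 to 30 minutes at 1 µM. Near-complete relaxation with only the new stock confirms the diagnosis, and the old tube can be discarded.
- Check that the new stock also blocks light responses. Nifedipine absorbs mainly ultraviolet and violet light, so brief 470 nm pulses should remain usable, as they were before.

If the new stock also fails, check the dilutions and order a new lot of powder, using diltiazem meanwhile.

Flag every experiment that used the old tube, including colleagues' work, and repeat those that matter. The active concentration on each day is unknown, and degradation probably began before you noticed it.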